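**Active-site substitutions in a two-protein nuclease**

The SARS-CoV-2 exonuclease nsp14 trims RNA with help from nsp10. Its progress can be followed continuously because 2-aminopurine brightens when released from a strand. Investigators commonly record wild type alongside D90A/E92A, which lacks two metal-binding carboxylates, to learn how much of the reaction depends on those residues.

The answer cannot be assumed from the substitutions. This mutant may show an nsp10-dependent rise, delayed when the reporter is penultimate, and a related coronavirus counterpart can retain activity. Other laboratories find none by FRET or electrophoresis despite plentiful enzyme. The discrepancy remains unexplained.

Test your own material against enzyme-free substrate, reading long after wild type finishes. Purify the subunits separately and assay each alone, including the mutant, then combined at the same concentrations. Comparable activity in one component points to contamination. Activity confined to the mixture supports intrinsic catalysis but cannot rule out wild-type carryover.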